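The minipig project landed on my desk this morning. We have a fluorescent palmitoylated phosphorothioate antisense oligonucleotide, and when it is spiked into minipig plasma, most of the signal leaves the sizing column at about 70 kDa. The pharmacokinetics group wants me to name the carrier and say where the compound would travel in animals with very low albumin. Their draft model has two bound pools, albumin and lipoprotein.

I can't call that peak albumin from size alone. The backbone binds proteins too, and histidine-rich glycoprotein (HRG), scarce but potentially much tighter, elutes nearby. I'll measure Kd for minipig albumin, HRG, transferrin, HDL and LDL, then calculate w = binding-site concentration/Kd. At trace levels, each share is w/(1 + Σw). Recalculating with less albumin may leave the peak in place, which their two-pool model would miss. HRG's role is unconfirmed, and species may differ, so I'll deplete each leading candidate and add it back before naming a carrier.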